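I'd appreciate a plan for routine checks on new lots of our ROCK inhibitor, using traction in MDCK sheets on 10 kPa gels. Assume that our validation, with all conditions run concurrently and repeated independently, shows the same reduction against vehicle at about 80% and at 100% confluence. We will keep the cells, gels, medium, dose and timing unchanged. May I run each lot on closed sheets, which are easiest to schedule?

Yes, use closed sheets. A single coverage is risky when you want a broad conclusion and haven't seen the other state. For example, in a ureteric bud line on 25 kPa gels, U0126-treated cells rank below controls at about 80% and above them at 100%, because the control baseline differs nearly threefold.

The validation you describe already answers that question for your cells, drug and gels. The effect is the same in both states, and your lot checks keep those conditions.

For each check, seed one passage on one gel batch and assign dishes to vehicle, the current lot and the new lot. Give them equal culture time and exposure, and confirm that the imaged fields are closed. Collect bead images before and after removing the cells, then calculate root mean square traction with your usual settings. Repeat with independent cultures, and log absolute values along with the reduction from vehicle.

Set the acceptance range beforehand, write "100% confluence" on the record, and release the lot if its effect falls within that range.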